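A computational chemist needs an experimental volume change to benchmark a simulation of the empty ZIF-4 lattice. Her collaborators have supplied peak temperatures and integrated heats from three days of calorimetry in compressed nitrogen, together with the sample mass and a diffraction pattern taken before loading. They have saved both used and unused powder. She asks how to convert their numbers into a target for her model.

Start with what produces each signal. If a fraction f of mass m transforms at temperature T, the heat is Q = mfTΔS(active). Peak position depends on the transforming crystals alone, and follows dT/dp = Δv/ΔS(active). Eliminating the entropy gives

Δv = [Q/(mfT)] × dT/dp.

Setting f to one, or taking it from before loading, can underestimate Δv by around half. Hours in compressed nitrogen can leave much of ZIF-4 inactive, partly as a dense polymorph that ordinarily requires strong heating. The surviving transition can also move lastingly by tens of kelvin.

The collaborators should therefore locate the used powder's transition in a broad ambient scan, then quantify phases above and below it. The total-mass fractions give f = 1 − w(dense) − w(untransformed). Missed inactive material makes the calculated magnitude a lower bound. Use heats recorded after the signal settled, and fit the slope to the corresponding pressurized points only, since decompression probably releases gas.

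Even this corrected Δv describes an altered solid, which probably retains nitrogen, although that loading is inferred. For her empty-lattice benchmark, she needs diffraction across the transition of the unused powder.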